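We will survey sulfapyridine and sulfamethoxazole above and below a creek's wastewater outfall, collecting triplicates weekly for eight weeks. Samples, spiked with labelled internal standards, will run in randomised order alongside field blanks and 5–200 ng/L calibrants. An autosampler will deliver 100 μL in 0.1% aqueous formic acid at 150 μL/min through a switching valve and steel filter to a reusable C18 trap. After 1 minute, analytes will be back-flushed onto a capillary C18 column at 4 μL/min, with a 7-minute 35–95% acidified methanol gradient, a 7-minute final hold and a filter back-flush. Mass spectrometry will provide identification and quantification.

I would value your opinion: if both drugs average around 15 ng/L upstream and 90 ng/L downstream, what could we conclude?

Both concentrations lie within the calibration range, and the labelled standards should correct for trapping losses and for stronger ion suppression in effluent-rich water. Eight weekly upstream and downstream pairs will show how consistent the difference is, with each set of triplicates averaged as one observation.

Because the trap and filter are reused, one might suspect carryover between samples. These fairly polar drugs should clear readily during the gradient and seven minutes at 95% methanol. Even a 1% carryover from a 90 ng/L sample would add only about 1 ng/L to the next, against a gap of 75 ng/L. With randomised order, it would slightly narrow that gap, and the field blanks would reveal any appreciable background. It does not threaten the result.

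You could conclude that both drugs were about six times more concentrated below the outfall during those eight weeks. The discharge is the evident source of the increase, provided nothing else enters between the sites, and the 15 ng/L upstream indicates a smaller input higher in the catchment.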